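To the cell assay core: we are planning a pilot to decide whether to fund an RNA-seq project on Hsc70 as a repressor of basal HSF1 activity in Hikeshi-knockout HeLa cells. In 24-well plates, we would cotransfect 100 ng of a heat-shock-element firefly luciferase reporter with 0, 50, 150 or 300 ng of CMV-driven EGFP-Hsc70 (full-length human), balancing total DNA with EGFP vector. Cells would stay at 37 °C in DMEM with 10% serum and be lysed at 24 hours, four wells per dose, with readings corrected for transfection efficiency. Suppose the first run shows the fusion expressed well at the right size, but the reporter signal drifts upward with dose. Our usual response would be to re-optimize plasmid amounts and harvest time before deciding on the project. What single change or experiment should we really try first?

Re-optimizing would make sense if the protein were scarce or the doses poorly controlled. However, the fusion is abundant and intact, total DNA is balanced, and transfection efficiency is corrected. Promoter competition could distort that correction, but the EGFP filler should largely equalize it, assuming it also uses CMV. Harvest time is a weak suspect too, since firefly luciferase typically turns over within hours and slow repression would not readily produce a rise.

The expectation that extra Hsc70 represses HSF1 comes from cells able to deliver the chaperone to the nucleus, where active HSF1 resides. These cells lack Hikeshi, the nuclear import carrier for Hsp70 family proteins. Its role is most prominent during heat stress, but adequate import at 37 °C cannot be assumed in the knockout, and a fusion of roughly 100 kDa will enter poorly by diffusion. The titration may therefore be loading the cytoplasm while barely changing the relevant pool. Neither more plasmid nor another harvest time would reliably fix that.

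Exclusion alone would predict a flat response. The rise could reflect cytoplasmic fusion drawing cochaperones away from the nucleus, or the EGFP tag impairing chaperone function. Both remain conjectures, but removing the tag alone would leave the import defect in place, so location deserves the first test. Until then, the drift is no reason to reject the project.

The first change should be to add a classical nuclear localization signal, such as that of SV40, which uses importins and bypasses Hikeshi. This construct should run beside the original at the existing doses and harvest time, with nuclear enrichment confirmed by EGFP fluorescence before lysis. Dose-dependent repression by the nuclear version would support funding the RNA-seq with that construct. Confidence is fairly high that this is the best first experiment, and moderate that it will reveal repression.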